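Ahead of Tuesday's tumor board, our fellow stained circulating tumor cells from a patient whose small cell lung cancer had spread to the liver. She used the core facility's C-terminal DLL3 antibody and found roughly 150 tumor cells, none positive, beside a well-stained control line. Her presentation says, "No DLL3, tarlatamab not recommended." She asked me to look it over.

The natural first move is to count more cells and rerun the control, but neither reveals this patient's splicing. Her antibody recognizes DLL3's tail, which splicing can apparently change without preventing tarlatamab from binding extracellularly and working.

She should withdraw the recommendation and write "cytoplasmic epitope not detected." Next, she should stain unpermeabilized pretreatment cells for the extracellular domain and sequence the amplified tail-encoding RNA alongside her positive line. Surface signal with altered splicing would indicate a missed target, whereas double-negative staining with little RNA would favor low expression. The mechanism remains unproven, and these checks await clinical validation.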